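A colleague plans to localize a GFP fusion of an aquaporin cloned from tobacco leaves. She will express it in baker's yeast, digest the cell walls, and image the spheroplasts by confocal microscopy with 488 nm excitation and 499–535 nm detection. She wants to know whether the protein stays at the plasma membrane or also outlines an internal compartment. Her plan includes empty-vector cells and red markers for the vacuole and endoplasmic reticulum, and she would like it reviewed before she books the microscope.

The plan is sound. A green outline around an organelle needs special scrutiny when that organelle is a chloroplast. In Nicotiana benthamiana mesophyll protoplasts, these very settings can record the chloroplast's own fluorescence as a rim, making a plasma membrane aquaporin seem to occupy the envelope too. A doubtful rim in those cells calls for lifetime imaging to see whether it contains GFP.

Her gene comes from a leaf, but the cells under the objective will be yeast. Yeast has no plastids, so there are no chloroplasts to produce that rim. Lifetime measurements or a search for different wavelengths would add work without addressing any problem in this design.

Her ordinary controls cover what she needs. She should prepare the empty-vector spheroplasts alongside the expressing ones, image both at the same laser power and gain, and avoid saturating the detector. She can then compare any internal outline that stands above background with the two markers. She should book the session, keep the standard GFP settings, and report the compartments that the fusion labels in yeast.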